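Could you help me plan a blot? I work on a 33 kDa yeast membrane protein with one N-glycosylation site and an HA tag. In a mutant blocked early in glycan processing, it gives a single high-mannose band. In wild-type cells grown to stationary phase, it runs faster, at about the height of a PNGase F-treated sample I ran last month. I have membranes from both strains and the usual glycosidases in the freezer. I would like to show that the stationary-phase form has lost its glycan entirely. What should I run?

First find out whether your gel can tell one remaining sugar from none. Otherwise, a heavily trimmed protein could pass for a bare one.

Your mutant supplies both standards. Endo H leaves one GlcNAc on the asparagine, whereas PNGase F removes the whole glycan. The difference is only 0.2 kDa, but mobility also depends on SDS binding, shape and charge, and a membrane protein of this size can run visibly higher with that sugar attached.

1. Denature the mutant membranes. If boiling aggregates your protein, try 1% SDS at room temperature.
2. Divide them into untreated, Endo H and PNGase F portions. Add nonionic detergent before PNGase F, because SDS inhibits it, and digest to completion.
3. Digest some stationary-phase material with PNGase F too.
4. Load one gel in this order: untreated mutant, Endo H digest, PNGase F digest, untreated stationary-phase sample, and its digest. Adjust the amounts until the HA bands are thin and similarly intense.
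5. Read the standards first. Look for a clear drop from lane one to lane two, representing about 1–1.7 kDa, and a slight further drop to lane three. Repeat the run to confirm that small step.

Everything rests on lanes two and three. If they separate reproducibly, an unknown level with lane three supports complete deglycosylation, while a slightly higher band suggests residual sugar. If they merge, this gel cannot answer your question.

A drop between lanes four and five confirms remaining N-glycan. No drop is inconclusive, since the change might be unresolved and a lone GlcNAc resists PNGase F.

The evidence for single-sugar resolution is qualitative and limited to one protein, so you need to see the gap on your own blot. PNGase F also converts the asparagine to aspartate, which may affect mobility. Identifying any leftover sugars will take mass spectrometry or NMR.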